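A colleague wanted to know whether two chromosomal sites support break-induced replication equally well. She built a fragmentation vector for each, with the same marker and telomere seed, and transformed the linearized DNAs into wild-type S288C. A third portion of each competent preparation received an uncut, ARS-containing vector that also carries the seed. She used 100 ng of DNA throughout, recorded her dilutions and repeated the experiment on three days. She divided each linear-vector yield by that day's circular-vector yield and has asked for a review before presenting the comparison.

Most people would normalize to the uncut vector just as she did, and here that is correct. The circle replicates without repair, so its yield tracks how competent the cells were on each day.

There is a setting in which this choice fails. In pif1-m2 yeast, which are deficient in nuclear Pif1, a circle retaining a telomere seed can give few or no transformants, making the ratio inflated or undefined. Such comparisons need a seed-free CEN/ARS plasmid for both mutant and wild type. Her experiment uses only wild-type S288C, in which the seed-bearing circle works. The variable is the target site, and no difference in genotype can distort the denominator.

She can finish the analysis in the ordinary way.

1. She should look over the raw counts to confirm that the plates were countable and that no preparation simply failed to transform.
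2. She should divide each count by the fraction of the transformation plated. For a plate that received one tenth of the mixture, this means multiplying by ten.
3. For each site, she should divide the corrected linear-vector count by the corrected circular-vector count from the same preparation.
4. She should divide the efficiency at one site by the efficiency at the other within each day. The shared control cancels at this step, although it remains useful for comparing efficiencies between days.
5. She should show the values from all three independent experiments, with their mean and spread, and name the control plasmid in the legend.

The last detail matters to anyone reusing her numbers, since efficiencies normalized to different plasmids are on different scales. Her own values all use one control and can be compared directly. She has no reason to change plasmids or repeat the transformations, and her normalization can stand as it is.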